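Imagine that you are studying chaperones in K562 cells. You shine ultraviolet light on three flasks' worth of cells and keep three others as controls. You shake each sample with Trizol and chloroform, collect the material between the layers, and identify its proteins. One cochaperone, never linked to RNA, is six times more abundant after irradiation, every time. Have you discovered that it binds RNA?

You cannot tell yet, because the light changed two things. It attached proteins to RNA, and those complexes then caused more unattached protein to collect between the layers. Your control tubes miss that second effect, however many you run.

So make both populations go through one extraction. Label them with different amino acid isotopes, irradiate just one, and mix them one to one while they are still cells. Whatever sweeps up free protein now acts on both labels alike.

Call the irradiated signal CL and the control signal nCL. Their difference is bound protein. Each population contributes nCL of free protein, so bound over free is (CL − nCL)/(2 × nCL). Be suspicious below one, and be suspicious of trace proteins whatever their significance.

Then ask for physical evidence. Run two equal portions of purified complexes on an SDS gel, one digested with RNase, and probe for the cochaperone. RNA holds a protein back, so cutting it away should darken the band at the normal mass. Only when you see that may you announce binding.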